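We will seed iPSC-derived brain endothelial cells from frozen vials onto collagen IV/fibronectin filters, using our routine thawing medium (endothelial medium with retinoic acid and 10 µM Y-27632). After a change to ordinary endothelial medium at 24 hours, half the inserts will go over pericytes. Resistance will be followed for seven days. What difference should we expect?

A control made from newly plated cells invites caution, since the strain of handling can pass for a natural limitation. When these cells are plated without ROCK inhibitor, as fresh ones often are, resistance can halve, and its restoration by pericytes resembles barrier induction.

That requires an unprotected first day. Your cells are thawed, so your routine already supplies the inhibitor at the right dose and duration. Expect high, sustained monoculture resistance and probably little further gain, although the evidence covers few lines.

1. Seed and change the medium as drafted.
2. Take daily readings, corrected for the blank and filter area.
3. Read any reproducible gain over the stable control as enhancement.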